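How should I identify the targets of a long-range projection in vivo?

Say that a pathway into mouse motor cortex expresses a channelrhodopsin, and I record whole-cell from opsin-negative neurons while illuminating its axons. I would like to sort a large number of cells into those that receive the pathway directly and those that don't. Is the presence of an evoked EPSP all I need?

You also need its latency, with a cutoff calibrated using tetrodotoxin (TTX). In this preparation, strongly illuminated axons still evoke EPSPs in some neurons after spikes are blocked. The EPSPs that drop out begin later and are probably indirect, though a few could be weak direct inputs.

1. Stimulate for 2 ms at 20 mW with a 400 µm spot, and record the interval between light onset and 10% of the EPSP peak.
2. Bathe the craniotomy in 1 mM TTX. Once spiking has ceased, stimulate again and class cells that still respond as connected.
3. Slices require 4-AP for this test, but the intact brain may not. Using a known direct pathway, give several cells that stopped responding 100 µM 4-AP plus TTX. Go without 4-AP if early responses survived and no lost ones are revived. If any are revived, use both for calibration.
4. Find the pre-drug latency that divides the classes. Use 5 ms in anterior lateral motor cortex, and calibrate other areas individually.

Where the classes overlap, stick with pharmacology. Where they are distinct, sort the rest of your cells without drugs under the same light, and report early responders as inferred targets.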